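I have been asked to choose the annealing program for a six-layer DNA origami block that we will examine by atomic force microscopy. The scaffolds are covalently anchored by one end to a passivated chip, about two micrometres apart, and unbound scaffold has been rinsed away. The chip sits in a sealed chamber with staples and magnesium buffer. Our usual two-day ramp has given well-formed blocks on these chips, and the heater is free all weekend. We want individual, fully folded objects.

Most people would load the usual two-day ramp, and that is my first thought too. Is there a reason to distrust it here?

Long ramps can cause trouble when origami folds free in solution. Even a multilayer design may finish within a few hours, over a narrow temperature range. The finished objects then spend the remaining warm hours colliding, which is the likely source of extra multimers and aggregates. For a tube of monomers, I would follow light scattering during stepwise cooling, hold only at the temperatures where it rises, and then chill quickly.

These scaffolds, however, are fixed two micrometres apart, and the loose ones have been washed off. Each folds into a block only tens of nanometres across that cannot reach its neighbours. Extra warm time gives them no opportunity to associate. Shortening the program would only save heater time, which nobody needs.

I will run the established ramp over the weekend, rinse away the staples with magnesium buffer, and check the shapes in the microscope as usual.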